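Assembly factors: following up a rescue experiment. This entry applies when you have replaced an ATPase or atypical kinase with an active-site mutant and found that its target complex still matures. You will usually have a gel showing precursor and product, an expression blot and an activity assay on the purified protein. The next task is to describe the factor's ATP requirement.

1. Test whether the mutant splits ATP once within the complex. Use alpha-labelled ATP with enzyme in excess, denature, and measure ADP/(ADP + ATP) against an enzyme-free control. Routine phosphate-release assays miss retained products, and one cleavage per particle may be enough for rescue. Skip this only if the mutant is already known to lack binding or single-turnover activity.

2. Prepare complexes arrested before maturation, because material purified through the mutant may have little precursor left.

3. Incubate both enzyme versions with buffer, ATP or AMP-PNP, starting at 1 mM nucleotide for one hour. Record mature/(mature + precursor). The buffer sample accounts for product that owes nothing to added nucleotide.

4. Judge the need for hydrolysis from AMP-PNP. A response suggests that binding suffices. A lack of response is ambiguous, as some sites accept the analogue poorly.

5. Quantify bound factor relative to a core protein, since maturation can succeed while release fails.

6. Match the claim to the evidence. Rescue alone supports "repeated turnover appears unnecessary" and leaves binding and a single cleavage open.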